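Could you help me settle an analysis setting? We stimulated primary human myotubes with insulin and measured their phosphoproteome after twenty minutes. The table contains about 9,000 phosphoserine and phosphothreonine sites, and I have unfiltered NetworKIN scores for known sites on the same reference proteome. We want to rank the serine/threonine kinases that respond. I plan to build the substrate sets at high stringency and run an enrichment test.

Apply the high-stringency cutoff as you planned. For human serine/threonine kinases in NetworKIN, tightening makes substrate sets more distinct, which is what your ranking needs.

A strict cutoff backfires when it removes unshared sites proportionally faster than shared ones, leaving different kinases with much the same list. That happens with GPS 5.0 tyrosine predictions, where even distant relatives converge, possibly because their top scores fall on the same well-studied sites. Your scores come from NetworKIN and concern serine and threonine, so that behaviour gives you no reason to loosen anything.

Build each kinase's set from the known phosphosites that pass, match the sets to your measured sites, and run the enrichment as usual. Close paralogs may still share many substrates. If the sites two kinases share make up about half or more of their union, report those kinases together.

Describe the leading hits as candidates for the insulin response, since distinct predictions can still be wrong.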